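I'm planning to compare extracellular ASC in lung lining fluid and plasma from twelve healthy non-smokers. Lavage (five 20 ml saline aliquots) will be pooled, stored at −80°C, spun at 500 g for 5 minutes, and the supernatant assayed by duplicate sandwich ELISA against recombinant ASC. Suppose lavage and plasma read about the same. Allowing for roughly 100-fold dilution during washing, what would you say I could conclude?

I don't think you could conclude that lining fluid has 100 times more extracellular ASC than plasma, because you're freezing the lavage before removing its cells. Healthy lavage typically contains millions of cells, mostly alveolar macrophages, which carry plenty of cytosolic ASC. Freezing and thawing in saline will rupture many of them, and spinning afterwards won't remove the soluble protein they've spilled. That could supply much or most of your signal, which you'd then multiply by 100. So I'd spin the lavage fresh and cold, freeze only the supernatant, and separate the plasma promptly too. If they still read alike, roughly 100-fold enrichment would be a fair estimate.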